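When you attach something to a molecule, you add bulk and often charge, and its dealings with other molecules can change. Take a light-driven pump expressed in frog eggs. A tag fused straight to its end can wipe out the current, so that a real pump is catalogued as inactive.

Or take two peptides that assemble into fibers, each marked with a dye. How well they seem to mix can depend on which wears which, probably because the dyes alter their interactions unequally. In each case, we risk crediting the molecule with behaviour that comes from its label.

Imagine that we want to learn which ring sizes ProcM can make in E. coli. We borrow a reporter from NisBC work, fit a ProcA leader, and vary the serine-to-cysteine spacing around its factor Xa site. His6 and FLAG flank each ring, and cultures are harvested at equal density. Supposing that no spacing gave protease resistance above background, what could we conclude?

We would have varied the ring while keeping the same attachments beside it. As with the silent pump, one obstructive tag could explain every negative. And as with the fibers, a label needn't affect two partners alike, so success with NisBC is no reassurance. We could say that these constructs showed no cyclization, but calling the ring sizes impossible might badly understate ProcM's range.

The tags are part of what the synthetase must accept. Even with its own leader, promiscuous ProcM can fail on a FLAG reporter that NisBC cyclizes, and substituting HA can restore the reaction. FLAG's dense charge is probably responsible, though that comes from just one design. So whenever the enzyme changes, reconsider the tags. Here, rebuild the series with His6 and HA, include no-synthetase controls, and confirm rings by fragmentation. Interpret the failed spacings only once some member of that series works.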